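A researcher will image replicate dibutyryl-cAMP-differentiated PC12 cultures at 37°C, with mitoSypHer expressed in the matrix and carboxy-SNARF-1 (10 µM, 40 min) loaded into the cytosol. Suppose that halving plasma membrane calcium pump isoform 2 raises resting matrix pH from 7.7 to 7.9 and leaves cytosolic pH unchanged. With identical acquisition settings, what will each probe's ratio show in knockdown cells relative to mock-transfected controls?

Let's take the matrix first. SypHer's ratio of roughly 490 to 420 nm excitation rises with pH, and with a pKa around 8.7, it is responsive and far from saturation between 7.7 and 7.9.

Could the knockdown change that response? We would need the same protein to behave differently enough to cancel a 0.2 unit shift. Its ratio depends on chromophore protonation, and halving a pump in another membrane gives us no plausible route to that. Calcium or oxidant levels may change, but SypHer is not a calcium sensor and lacks its parent HyPer's peroxide response. Temperature is matched, and the ratio largely cancels expression differences.

We might also wonder about SNARF entering mitochondria and reporting some of their alkalinisation. Some can, but warm loading generally favours the cytosol. If roughly a tenth of the signal came from the matrix, we would see only about 0.02 units of apparent shift.

So we expect a clearly higher mitoSypHer ratio in the knockdown cells, by roughly 20 to 50% depending on the optics, and an essentially unchanged SNARF emission ratio. Together they indicate a pH gradient across the inner mitochondrial membrane that is 0.2 units larger.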